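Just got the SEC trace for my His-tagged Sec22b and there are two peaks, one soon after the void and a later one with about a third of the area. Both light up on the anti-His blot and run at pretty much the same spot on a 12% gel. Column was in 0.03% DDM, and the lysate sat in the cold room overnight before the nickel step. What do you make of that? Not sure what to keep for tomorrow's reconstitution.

Keep both, separately, and don't assume the later peak is the good monomer. My main suspicion is that it was clipped overnight. Sec22b has a C-terminal membrane anchor, and losing it removes only 2 to 3 kDa, which is easily missed on a 12% gel. With an N-terminal His tag, the clipped protein would still blot but elute later without its micelle. A C-terminal tag would largely rule this out.

The early peak could well be full-length protein in DDM. On a Superdex 75, that complex should run soon after the void, and I would use it. On a Superdex 200, that position suggests oligomers or aggregates, and the later peak may be the intact protein. Your 0.03% DDM is comfortably above the CMC.

Today, run both side by side on a 15% or Tricine gel, and get intact masses if you can. Spin the early pool at 100,000 g for 30 minutes and keep the supernatant. Tomorrow, reconstitute a little of each and float the liposomes through a density gradient, then commit to whichever floats with the lipid. If you must choose untested, go by the column type.

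Next time, add protease inhibitors and get the lysate onto nickel the same day.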